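A detector assigns to the target whatever light the surrounding material sends into the same channel.

In lamp-lit brain slices, recordings with the voltage indicator Archon1 can fade unexpectedly fast. The indicator is reputedly stable, and the fading possibly belongs to the tissue's natural fluorescence, which is averaged in with it.

Similarly, when plant flavonols are tested against fluorescent parasites inside immune cells, some look less potent than they are. Compound held in the cells probably glows in the parasites' channel, and is scored as survival. Both readings seem to have a second contributor.

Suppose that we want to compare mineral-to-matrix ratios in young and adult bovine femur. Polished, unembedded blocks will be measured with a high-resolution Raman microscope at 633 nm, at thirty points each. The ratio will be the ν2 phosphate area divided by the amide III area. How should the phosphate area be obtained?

Here too the target is embedded in something that returns light. Mineral corresponds to the fluorescent label, and organic matrix to the background. The matrix happens to scatter near 393 cm⁻¹, so integration inflates the ratio, proportionally most in the less mineralised bone.

Neither count this shoulder as mineral nor anchor a baseline on it, which removes real phosphate. After fluorescence correction, fit 375–500 cm⁻¹ with five non-negative Gaussians. Confine one to 388–397 cm⁻¹ for the matrix. Start the others near 420, 430, 450 and 460 cm⁻¹, limit their widths, and sum only those four areas.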